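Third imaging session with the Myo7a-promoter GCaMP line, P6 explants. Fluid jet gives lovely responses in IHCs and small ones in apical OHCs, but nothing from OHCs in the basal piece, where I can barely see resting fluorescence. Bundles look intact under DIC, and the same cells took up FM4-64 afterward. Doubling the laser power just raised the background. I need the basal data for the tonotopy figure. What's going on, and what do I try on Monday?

Your basal OHCs most likely make too little GCaMP. The standard Myo7a promoter follows only the canonical isoform, which is strong in IHCs, weak in apical OHCs and essentially off in basal OHCs, matching your resting fluorescence. Basal OHCs still stain for MYO7A, probably because they use another start site. Intact bundles and FM4-64 uptake suggest transduction is working, provided the dye exposure was brief. More laser won't compensate for missing indicator, and older pups or another founder are unlikely to help.

Less likely, the sensor is present but dim at rest, and the jet isn't adequately deflecting the shorter, stiffer basal bundles. On Monday I'd do this:

1. Image apical and basal pieces from one pup at your original laser power, confirming that the basal bundles actually move.
2. Finish with 5 to 10 µM ionomycin in normal extracellular calcium. If IHCs brighten and basal OHCs barely do, sensor level is the problem. If they brighten well, reposition the jet, increase the pressure gradually and shorten the time from dissection to imaging.
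3. Fix the other ear and stain with anti-GFP, which detects GCaMP regardless of calcium. Normalize to a MYO6 costain, which is even along the cochlea. Use identical settings across turns and include a transgene-negative littermate.
4. Try loading a negative littermate's explants with Fluo-4 AM, starting at 5 to 10 µM with 0.02% Pluronic for 30 minutes, then washing for 20 minutes. Hair cell loading can be uneven, but this is your quickest imaging route to basal data. Confirm that responses disappear with a transduction blocker such as 100 µM benzamil.

If expression is low, the lasting fix is a CAG-driven reporter such as Ai95D crossed to an early driver such as Atoh1-Cre or Gfi1-Cre, checking OHC expression at P6. Myo15-Cre starts around P4, so it may be marginal at your age. If the figure can't wait for breeding, patching transduction currents is the most direct alternative.

Whichever you choose, collect apex and base by the same method. I wouldn't plot the present OHC responses as tonotopy, even as ΔF/F, because with so little signal above background an expression gradient can look like a physiological one. Your IHC data may still be usable if their expression is even along the cochlea.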